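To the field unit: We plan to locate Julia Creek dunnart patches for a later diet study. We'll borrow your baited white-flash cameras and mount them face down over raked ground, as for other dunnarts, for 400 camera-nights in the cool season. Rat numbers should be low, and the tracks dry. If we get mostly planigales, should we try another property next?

Reply: Moving would assume that a method proven on other animals works equally well on yours. Expectations transferred that way lean toward the animals they came from, however close the kinship. A warming chamber set for one mouse strain can overheat another, possibly because the second is more active.

Here, other dunnarts supply the setting, and planigales show only that the cameras fire. You could abandon a perfectly good study population. This setup can detect Julia Creek dunnarts roughly a tenth as often per night as box traps, perhaps because they avoid the flash or bare ground, though that hasn't been tested.

Try changing method first. With few rats to fill them, set 100 Elliott traps at 50 m spacing for seven nights, using peanut butter and bacon, and take the camera bait away. Teams disagree about the two methods, so also alternate them on a known occupied grid. Use the dunnart rates from there to calculate your chance of detection, and move on only when it is high and repeated sessions are blank.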